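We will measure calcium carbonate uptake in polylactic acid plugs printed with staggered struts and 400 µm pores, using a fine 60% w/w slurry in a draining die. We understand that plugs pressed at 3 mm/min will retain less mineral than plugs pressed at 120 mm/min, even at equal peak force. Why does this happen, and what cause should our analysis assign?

The cause will be reported as unsettled. A slow stroke may let water drain until the slurry is too thick to enter the pores. Alternatively, a fast stroke may pack particles more tightly onto the struts, so that fewer wash away. Our outcome, mass gained divided by final mass after washing, cannot separate these, because both predict lower values at low speed.

The practical choice is the same under either explanation, since uptake rises until about 100 mm/min. Production plugs will be pressed at 120 mm/min directly to a force below yield.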